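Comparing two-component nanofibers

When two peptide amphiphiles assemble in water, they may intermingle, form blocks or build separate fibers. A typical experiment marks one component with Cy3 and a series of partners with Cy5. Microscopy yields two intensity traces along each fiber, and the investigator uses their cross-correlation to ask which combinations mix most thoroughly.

Prepare each combination a second time with the fluorophores exchanged, and compare the two correlation histograms. Their centers and shapes can differ even at 5 mol% labeling well away from the β-sheet segment. Dyes probably disturb each monomer's interactions differently, although this explanation is unproven and the bias has no established size or direction. Replicates simply reproduce it.

When the shift rivals the differences among combinations, or alters their order, use the pictures only to identify large blocks and self-sorting.

The ranking itself should rest on two concordant measurements of unlabeled material. First, record circular dichroism near 220 nm across compositions at one total concentration, after titrating until the signal levels off. Segregated components should give xθA + (1 − x)θB, where x is the mole fraction of A and θA and θB are the pure signals. A departure beyond error suggests mixing. Second, follow each monomer by mass spectrometry after 100-fold dilution into D2O, with fibers intact. Relative to the pure polymers, intermingled monomers converge in exchange kinetics, whereas segregated ones stay distinct.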